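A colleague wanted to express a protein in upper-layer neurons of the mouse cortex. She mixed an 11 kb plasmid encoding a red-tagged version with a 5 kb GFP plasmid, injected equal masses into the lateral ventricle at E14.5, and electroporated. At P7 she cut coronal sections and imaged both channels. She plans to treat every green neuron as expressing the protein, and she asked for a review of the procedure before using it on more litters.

Images like these record which cells the DNA reached during the pulses. The tissue appears to sieve plasmids as a gel does. Small, supercoiled DNA penetrates to older cells already leaving the ventricle, while large or relaxed DNA mostly enters cells at its surface. Those surface cells produce later-born neurons, which settle nearest the pia. She should therefore expect superficial neurons with both plasmids and a deeper fringe with GFP alone. Dilution would predict the reverse, with the scarcer, large plasmid confined to deep, early-born cells.

Green is therefore an unreliable guide to her protein, and I recommend these changes.

1. Above all, lengthen the GFP plasmid to about 11 kb. Keep unequal lengths only when staggered cohorts are wanted.
2. Run both preparations uncut on a gel to confirm similar supercoiling, and handle the stocks cold.
3. Make each mass concentration proportional to plasmid length, with total DNA at or below about 4 µg/µL. This equalizes molarity but cannot correct unequal penetration.
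4. If she later wants staggered cohorts in distinct colors, or a large reporter is too dim for that purpose, combine a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Switched cells will tend to be more superficial. Titrate each stock toward equal color counts, comparing doses between hemispheres. Around 150 ng/µL can erase the unswitched color.
5. Measure each soma's distance from the pia, compare populations within brains, and use animals as replicates. Mismatched plasmids give overlapping bands a few tens of micrometers apart.
6. Confirm that a size-matched fluorescent pair co-expresses without an offset. Swap fluorophores too, because deeper cells are generally dimmer.

The evidence is limited, especially for supercoiling, and penetration is inferred from expression. No formula predicts the offset, so she should measure it in a pilot.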